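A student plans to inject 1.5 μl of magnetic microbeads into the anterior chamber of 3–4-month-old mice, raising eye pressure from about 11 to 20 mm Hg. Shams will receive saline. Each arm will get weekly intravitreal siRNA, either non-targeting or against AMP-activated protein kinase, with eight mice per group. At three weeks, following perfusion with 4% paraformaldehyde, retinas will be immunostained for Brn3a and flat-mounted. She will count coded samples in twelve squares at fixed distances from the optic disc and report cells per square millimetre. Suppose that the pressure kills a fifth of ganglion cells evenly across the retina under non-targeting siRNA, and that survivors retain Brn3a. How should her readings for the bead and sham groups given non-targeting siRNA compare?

A ganglion cell in a bead-injected eye experiences rising pressure as drainage is blocked, followed by weeks of strain on its axon at the optic nerve head. If it dies, its nucleus loses Brn3a and is cleared. If it survives, it retains the marker, as stipulated, and perfusion fixes it within minutes, too quickly for the falling pressure to change its labelling. Sham cells experience the same siRNA injections and mounting.

A survivor could also be drawn away from its neighbours as the globe enlarges, lowering density without any death. Mouse eyes can expand under sustained pressure, but mimicking a 20% loss would require 25% more retinal area, or about 12% stretch in each direction, persisting after dissection. That is unlikely in an adult eye after three weeks at an extra 9 mm Hg. A rough allowance of 1–3% linear stretch would move the bead-to-sham ratio from 0.80 to about 0.75–0.78, slightly exaggerating the loss. It would also barely shift the sampling squares along the central-to-peripheral density gradient.

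The bead group should therefore read about 20% below the sham group at each sampled distance. If shams give roughly 3,000 cells per square millimetre, bead-injected eyes should give roughly 2,400, with the difference chiefly reflecting real cell death.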